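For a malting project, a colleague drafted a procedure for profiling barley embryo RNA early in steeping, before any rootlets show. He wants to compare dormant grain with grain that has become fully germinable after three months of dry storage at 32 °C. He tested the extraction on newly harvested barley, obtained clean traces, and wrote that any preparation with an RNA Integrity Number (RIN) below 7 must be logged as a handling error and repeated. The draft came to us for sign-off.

The repeat rule needs changing, because it was validated only on unstored grain. Warm afterripening can itself take about two units off RIN, with germination unharmed and no recovery early in imbibition. Technicians could end up repeating good extractions indefinitely. The two-unit figure comes from red rice and may not transfer, so he should first measure the gap by extracting both kinds of barley together.

The revised rule should accept a consistent drop confined to stored, fully germinating grain. It should reserve investigation for poor dormant controls, inconsistent replicates or values well below 6. He should clear scores near 6 with the sequencing provider and prescribe one compatible library method for all grain.

The procedure should also warn against simply adjusting expression for RIN, since RIN may stand in for dormancy status. A parallel steep cold enough to prevent germination, verified for his barley, would give a second low-RIN group for comparing gene counts, abundant transcripts and clustering. Finally, any rise in fermentation or respiratory transcripts may reflect recovery from storage and should not automatically be credited to dormancy release.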